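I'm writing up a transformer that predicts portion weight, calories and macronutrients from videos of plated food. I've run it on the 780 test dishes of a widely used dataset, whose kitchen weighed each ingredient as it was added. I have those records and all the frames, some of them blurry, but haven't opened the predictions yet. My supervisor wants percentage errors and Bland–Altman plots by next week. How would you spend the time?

Most people would score against the supplied labels and then weed out bad frames from the worst dishes. Expect little from that weeding. Labels deserve your time first, because a handful of wildly inflated ingredient weights can raise average error substantially and stretch agreement limits up to tenfold.

Leave the predictions closed. Summarize every target's spread and extremes by split, looking for things no plate could hold. Next, check ingredients against their typical portions and stated totals. A salad listed at 300 g can still carry calories computed from 900 g of dressing.

View whatever you flag. Change a weight only with independent support, such as an unmistakable decimal slip, and regenerate mass and every nutrient. Big but real dishes stay, while unfixable ones leave the corrected set. Log it all.

Now score twice, with supplied and corrected labels. Taking d as prediction minus label, percentage error is 100 × mean(|d|)/mean(label), using each version's own mean. The limits are mean(d) ± 1.96 × SD(d). Publish both versions with the numbers edited and dropped. Investigate isolated points remaining on the plots, but never delete a dish just because your model missed it.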